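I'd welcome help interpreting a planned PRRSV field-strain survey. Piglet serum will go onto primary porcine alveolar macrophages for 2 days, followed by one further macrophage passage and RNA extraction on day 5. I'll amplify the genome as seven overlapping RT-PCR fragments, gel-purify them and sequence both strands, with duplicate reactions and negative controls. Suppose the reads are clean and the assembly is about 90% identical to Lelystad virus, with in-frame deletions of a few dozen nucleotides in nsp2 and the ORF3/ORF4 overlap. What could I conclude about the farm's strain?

The main thing I'd weigh is whether the deletions could have appeared during isolation. You have about a week in culture, which allows very roughly ten replication cycles. For a variant starting at one in ten thousand to dominate your reads, it would need around a threefold advantage in every cycle, and both deletions would have to end up in the dominant population. That is implausible for small in-frame changes in primary alveolar macrophages, the virus's natural target cell. Adaptation is a much greater concern with prolonged passage in a line such as MARC-145. Culture could favour one variant already common in the serum, but that would still be a virus from the pigs. Both nsp2 and the ORF3/ORF4 overlap also commonly vary in length among field strains.

I'd also consider whether RT-PCR could create the deletions or favour shorter templates. Losing a few dozen bases from a fragment of roughly 2 kb or more changes its length by only a percent or two, giving little amplification advantage, and gel purification would not separate the forms. Sporadic template switching is unlikely to give the same clean, in-frame junctions in duplicate reactions. Likewise, 10% divergence across about 15 kb means roughly 1,500 differences, against perhaps a handful from culture and amplification.

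You could conclude that the farm carries a PRRSV-1 (European-type) strain, most likely subtype 1, that is clearly distinct from Lelystad virus and has naturally occurring deletions in nsp2 and the ORF3/ORF4 overlap, the latter shortening both GP3 and GP4. The sequence represents the dominant isolated virus, so it doesn't exclude other strains on the farm or establish virulence or vaccine escape. Comparison with field and vaccine sequences would place its ancestry. Sequencing the two deletion sites directly from serum would be an easy confirmation, and I would expect it to agree.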